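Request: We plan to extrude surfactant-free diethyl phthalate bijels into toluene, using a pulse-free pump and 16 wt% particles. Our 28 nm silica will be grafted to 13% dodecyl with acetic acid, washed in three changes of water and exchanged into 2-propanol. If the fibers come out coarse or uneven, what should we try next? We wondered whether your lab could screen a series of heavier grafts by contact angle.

Reply: Uneven fibers usually prompt questions about flow pulsation, which your pump rules out. I would look at what the particles bring with them from the workup. A surface has a charge as well as a coating, and the charge established in one solvent can remain influential in another. Screening the coating alone leaves that second variable wherever the washing happened to put it.

For your silica, that is about pH 3, where pores come out near 10 µm and can vary steeply across the fiber. Our contact angles would largely miss this, as they fall only some 5–15° between pH 3 and 9. Every member of your series would share the same handicap, and you could discard a perfectly good coverage. Heavier grafting can itself coarsen the network.

The next thing to try is the same graft, raised to pH 7–8 in water before the alcohol exchange. Greater ionization goes with about tenfold finer domains in this system, though how it does so remains unexplained. Reserve some washed aqueous dispersion, bring it to pH 8 with 0.1 M NaOH, and pass it through two centrifugations into 2-propanol. Send us that and the unadjusted stock. We will check that the particles remain near their primary size and that the adjusted ones have a more negative electrophoretic mobility, even if only modestly, before you cast again.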